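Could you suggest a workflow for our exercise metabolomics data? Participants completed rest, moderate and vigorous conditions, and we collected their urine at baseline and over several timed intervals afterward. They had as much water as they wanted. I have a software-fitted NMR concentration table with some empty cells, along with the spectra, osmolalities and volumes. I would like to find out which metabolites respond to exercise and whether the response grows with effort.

Most people would fill the empty cells with a small constant, divide everything by osmolality and start modeling. That assumes every number dilutes with the urine. Your constant will not, and background signals and volatile compounds may not either. If osmolality falls from 750 to 150 mOsm/kg, an unchanged value appears to rise fivefold. If vigorous exercise prompts the most drinking, that rise will even grow with effort. Spend most of your time on the first and third steps below.

1. Open the spectra of the most dilute samples and verify the assignments and fits, since software can fit noise. Tally results below the quantification limit in each condition at each time, because good baseline detection is not enough. Drop widely unreliable metabolites, or use them only in comparisons where they can be measured.

2. Where just a few readings are below the limit, keep them with a flag. Handle true nondetects as censored observations.

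3. Graph each raw concentration against osmolality on logarithmic axes. A slope near one justifies dividing, while a narrow horizontal band does not. Repeat within conditions and times, since a true increase during dilution can flatten the overall trend. There is no validated threshold, so consider the confidence interval and your assay's precision.

4. Take dilution-independent metabolites out of the table to be normalized, noting the reason. Study any important ones without division.

5. Divide the rest, in µmol/L, by osmolality in mOsm/kg to get approximately µmol/mOsm, and model the logarithms.

6. Revisit anything whose time course resembles 1/osmolality. If collections were complete, multiply concentration by volume and compare the same intervals between conditions. Some normalized differences may not hold as excreted amounts.

Heavy drinking could cost you a third or more of the panel, depending on the assay. This screen has not been benchmarked, which makes the excretion check worthwhile. Agreement with creatinine or probabilistic quotient normalization offers no reassurance, because both share the weakness.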